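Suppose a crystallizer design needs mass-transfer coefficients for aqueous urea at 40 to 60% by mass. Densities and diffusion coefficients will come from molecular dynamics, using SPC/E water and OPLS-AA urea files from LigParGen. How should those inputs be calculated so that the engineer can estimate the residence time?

Simulated density is mass divided by average box volume, and self-diffusion is one-sixth of the long-time slope of mean squared displacement. Both follow from the forces, so parameter errors reach the residence time. LigParGen's urea effectively isn't tabulated OPLS-AA: density can run roughly 10% high at 50% urea, and diffusion can almost cease under supersaturation. Substitute all of tabulated OPLS-AA or urea-optimized GAFF-D3. Confirm that the ambient crystal keeps its packing during dynamics, then compare solution density and diffusion with experiment. For transport, prefer GAFF-D3, since tabulated OPLS-AA overestimates diffusion.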